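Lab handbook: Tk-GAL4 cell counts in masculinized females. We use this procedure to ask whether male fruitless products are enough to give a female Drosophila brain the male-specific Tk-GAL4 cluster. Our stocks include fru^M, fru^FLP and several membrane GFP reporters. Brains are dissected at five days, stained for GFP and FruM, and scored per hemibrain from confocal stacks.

The usual cross treats fru^M/+ daughters as fully transformed, but their cluster is incompletely specified, which understates what fru can do.

1. Build the fru^4-40 deficiency into the reporter stock and collect fru^M/fru^4-40 daughters, because these reach male counts.
2. Score fru^M/+ females separately. Both genotypes have one FruM-producing copy, yet their counts differ.
3. Include +/+, +/fru^4-40 and fru^M/fru^4-40 males to reveal allele effects, and females lacking fru^M as a baseline.
4. Label with Otd-nls:FLPo, because fru^FLP is hypomorphic and changes the genotype under test.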